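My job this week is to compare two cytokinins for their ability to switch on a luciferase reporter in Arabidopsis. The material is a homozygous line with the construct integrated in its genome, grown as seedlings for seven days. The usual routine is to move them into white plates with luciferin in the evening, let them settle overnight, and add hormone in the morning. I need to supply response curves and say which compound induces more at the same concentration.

Does the night in the plate matter? It would with freshly transfected suspension protoplasts. There, newly delivered plasmid starts producing luciferase without hormone, and by morning the accumulated enzyme probably conceals most of the induction. For those cells I would add luciferin about 6 hours after transfection and hormone at 7.

These seedlings, though, are a stable line. They have carried the reporter throughout their growth, so there is no burst of expression from DNA delivery to get ahead of. Plating them later wouldn't restart anything. The overnight wait just lets them recover from handling and take up substrate, and I'll keep it.

I'll distribute similarly sized seedlings among mock and the two compounds, with the solvent matched throughout. In the morning I'll record a baseline, confirm that the groups agree, treat them, and carry on reading. Then I'll integrate the curves after treatment and compare each compound with mock, both as a ratio and as a difference, showing the variation among seedlings.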